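A tool tested only against its absence is credited with everything its mere presence does. Some fluorescent protease probes, for instance, label serum albumin even when their reactive group is missing. The signal survives a denaturing gel for unknown reasons, so totalling the lane exaggerates protease activity. A nonreactive probe exposes the surplus.

Likewise, fruit flies visit plain agar far more than water, though nobody knows which cue draws them. A bait that beats water may therefore owe little to its recipe. The mechanisms differ, but each assay needs a dummy that retains everything except the activity under test.

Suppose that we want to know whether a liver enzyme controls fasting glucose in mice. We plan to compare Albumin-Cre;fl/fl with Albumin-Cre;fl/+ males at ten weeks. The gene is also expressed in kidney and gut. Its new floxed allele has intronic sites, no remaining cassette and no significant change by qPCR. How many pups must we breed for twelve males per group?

The arithmetic depends on a missing group. The counterpart of the inert probe and the agar is a mouse with two floxed alleles left uncut. Without it, enzyme lost from kidney or gut through the insertions would inflate the liver's apparent role. A floxed allele can approach a null without Cre despite all three listed assurances, so the planned comparison alone cannot locate the requirement.

First intercross Cre-free heterozygotes, check for 25% homozygotes, and compare their liver protein and ten-week glucose with wild type. If they are normal, cross Cre;fl/+ with fl/fl. With a hemizygous, unlinked driver, one pup in eight is a male of each genotype, so about 96 pups give twelve per group on average. Keep all four genotypes, and estimate the liver's contribution against Cre-negative fl/fl littermates.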